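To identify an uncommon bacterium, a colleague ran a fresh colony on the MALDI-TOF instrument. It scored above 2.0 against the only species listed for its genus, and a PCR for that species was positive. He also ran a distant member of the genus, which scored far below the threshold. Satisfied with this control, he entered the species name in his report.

His control shows only that distant relatives fail. A close sister species can share enough peaks and primer sites to pass both tests, with no library entry of its own to compete. He should report the genus plus "sp." To name the species, he needs the isolate to fall within its cluster in a housekeeping-gene tree containing type strains, or to reach 95–96% average nucleotide identity with its type strain. Experience varies among laboratories, so he should also check how a confirmed nearest relative scores on his instrument.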